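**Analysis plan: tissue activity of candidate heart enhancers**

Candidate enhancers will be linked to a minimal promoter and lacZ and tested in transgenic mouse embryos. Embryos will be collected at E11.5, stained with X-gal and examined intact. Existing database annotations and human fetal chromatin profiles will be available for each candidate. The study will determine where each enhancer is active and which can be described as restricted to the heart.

A heart-only annotation will not count as evidence of an inactive liver, since some enhancers so annotated are active there. Their frequency is unknown, as the evidence consists of expert judgement and unquantified views of single embryos.

The principal safeguard will be a separate scoring pass for liver, blind to annotation, recording each embryo as positive, doubtful or negative. Candidates accessible in fetal liver will be read first. Because that criterion is unvalidated and its absence does not exclude activity, the rest will follow.

A few embryos still scored negative will be embedded in paraffin without xylene, which might dissolve the stain. Sections of 5 µm will be imaged in bright field and with H&E. A run will count only if a known liver-positive embryo retains its liver stain and a stained nontransgenic embryo shows none.

If reporter-specific liver stain is found only in sections, such embryos will be sectioned before any negative call. If both assessments agree, whole-mount scoring with an explicit liver check will stand, and sections will be reserved for doubtful patterns or cellular detail.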